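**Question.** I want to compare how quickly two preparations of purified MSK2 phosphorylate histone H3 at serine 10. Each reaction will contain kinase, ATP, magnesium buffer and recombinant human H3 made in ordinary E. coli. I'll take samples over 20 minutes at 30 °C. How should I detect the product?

**Best answer.** The convenient choice is an antibody, which means inferring amount from a single epitope. That undercounts whenever a nearby modification spoils recognition. Many H3S10ph antibodies fail when lysine 9 is dimethylated, and so can miss the EGF response in starved fibroblasts. Labs differ on that finding, so anyone using those cells should check with a peptide-validated H3K9me2S10ph antibody beside the conventional one.

For that to happen, though, something must methylate lysine 9. E. coli doesn't install this mark, and your reaction supplies neither a methyltransferase nor a methyl donor.

Use a conventional H3S10ph blot. Stop the samples in SDS buffer, include a reaction without kinase, block with BSA and stay within the antibody's linear range. Normalize to total H3 and compare initial slopes. Your substrate needs no dual-mark antibody.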